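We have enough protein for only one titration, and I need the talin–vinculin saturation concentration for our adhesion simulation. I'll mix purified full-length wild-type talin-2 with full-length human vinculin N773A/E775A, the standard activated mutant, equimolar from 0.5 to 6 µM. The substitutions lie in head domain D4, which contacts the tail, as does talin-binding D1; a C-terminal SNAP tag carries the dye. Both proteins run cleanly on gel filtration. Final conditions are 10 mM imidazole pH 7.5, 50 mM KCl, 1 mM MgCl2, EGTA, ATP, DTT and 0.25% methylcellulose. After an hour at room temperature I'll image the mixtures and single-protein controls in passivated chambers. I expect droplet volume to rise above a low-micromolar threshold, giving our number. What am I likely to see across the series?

Visible droplets require each protein to make enough contacts to sustain a network. Droplet volume therefore reports the concentration of available binding sites, which may be far below the concentration of protein added.

Talin contains many potential vinculin-binding sites, but they are buried in the helical bundles of its rod, and the full-length wild-type protein also folds into a compact, autoinhibited form. This mixture supplies no pulling force, membrane or talin activator. ATP does not substitute for them, and 50 mM KCl should favour the electrostatic contacts that keep talin closed.

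The burden of starting the interaction thus falls on vinculin, whose tail is held at both D4 and D1. N773A/E775A weakens the D4 contact but leaves the D1 interface intact, and that is the contact which competes with talin binding. The mutant is easier to open, so it can behave as activated when offered exposed binding sites or actin. It does not follow that it will engage closed talin without either.

Methylcellulose and low salt could help weakly interacting complexes condense, so droplets cannot be excluded. However, mild crowding cannot be counted on to overcome inhibition in both partners at a few micromolar. Clean gel filtration argues against prior aggregation but is entirely compatible with two closed proteins. The single-protein controls would expose self-association or dye-driven clustering, but would not explain a blank mixture.

The most likely result is therefore diffuse fluorescence with few or no droplets from 0.5 to 6 µM, resembling the controls. That would yield no saturation concentration, and even a lower bound would describe only this inhibited pair, rather than the activated proteins in an adhesion.

The full series should not be committed yet. First test one minimal-volume mixture at 6 µM, and titrate downward only if droplets form. If it stays uniform, as expected, save the remaining talin for a titration with vinculin whose D1–tail contact is also weakened.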